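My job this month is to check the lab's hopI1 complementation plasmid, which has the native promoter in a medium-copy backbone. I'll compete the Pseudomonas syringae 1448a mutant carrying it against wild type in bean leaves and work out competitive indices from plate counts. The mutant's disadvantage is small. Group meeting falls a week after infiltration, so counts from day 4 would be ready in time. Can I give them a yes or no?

A "no" from day 4 could condemn a perfectly good plasmid. This mutant's defect shows by then, but its rescue doesn't. Even day 7 gives partial recovery at most, while day 14 brings back much or all of the loss.

I need a parallel competition with the empty-vector mutant, since the defect can disappear by itself. I'll present the early counts only as evidence of the defect, keep plants through day 14, and pass the plasmid if its index is then significantly higher than the control's.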